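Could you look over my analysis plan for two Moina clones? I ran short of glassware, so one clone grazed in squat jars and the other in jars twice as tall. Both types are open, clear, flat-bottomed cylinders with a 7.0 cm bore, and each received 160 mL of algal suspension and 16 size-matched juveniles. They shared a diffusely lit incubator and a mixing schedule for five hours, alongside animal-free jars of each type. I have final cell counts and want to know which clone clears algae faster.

You can compare the clones directly. Mixed glassware causes trouble when it changes the shape of the water. Where depth is greater relative to diameter, cladocerans tend to swim more slowly and clear less, and animal-free controls cannot correct for that. A container difference could then pass for a clone difference.

However, you put 160 mL into a 7.0 cm bore every time. The water stood about 4.2 cm deep in both types, giving a ratio of about 0.6. The taller jars simply had more glass above the surface, so both clones had the same swimming space.

For each grazed jar, calculate 160 × ln(Cc/Cg)/(16 × 5), where Cc is the mean final density in the matching animal-free jars and Cg is that jar's final density. This gives millilitres cleared per animal per hour. Treat each jar as one replicate, plot the values, and report the difference between clone means with a confidence interval, using Welch's t-test if the distributions look reasonable. You need no adjustment for jar type and no repeat run.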